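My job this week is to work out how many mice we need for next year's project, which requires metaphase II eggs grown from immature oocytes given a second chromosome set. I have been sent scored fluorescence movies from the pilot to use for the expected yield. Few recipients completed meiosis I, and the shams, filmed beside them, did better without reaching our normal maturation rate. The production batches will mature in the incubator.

A quick calculation from the movie yield could order far too many mice, and would build in an arrest that our production batches may never show. The extra chromosomes might make oocytes unusually sensitive to being filmed. I cannot fix that by scaling up by the shams' shortfall, since that assumes both groups suffer equally.

I will ask whether anyone has matured recipients without filming. If those failed about as often, the pilot figure stands. Otherwise, I need a few batches in which recipients and shams are each shared between microscope and incubator, with the same injections, fusion and medium. At one fixed time I will count polar bodies, then make spreads, because extrusion does not prove that chromosomes separated.

Comparing the sham-minus-recipient gap in the two places will tell me how much loss the transfer causes by itself. The order then follows from the unfilmed recipients: mice = eggs needed ÷ (successfully manipulated oocytes per mouse × unfilmed fraction maturing), plus donors. I will run that at both confidence limits of the fraction and keep the budget provisional until then.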